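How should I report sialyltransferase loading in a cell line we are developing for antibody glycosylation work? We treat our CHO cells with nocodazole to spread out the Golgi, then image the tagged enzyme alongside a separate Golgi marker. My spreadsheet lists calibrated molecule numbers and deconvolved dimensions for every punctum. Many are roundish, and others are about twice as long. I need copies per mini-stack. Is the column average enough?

Those double-length puncta stand out, because they may be paired mini-stacks. If half your objects are pairs, the column average runs about 1.5-fold high. Give each punctum n = max(1, round(length/l)) stacks, where l is one stack's length, then divide summed molecules by summed n in each cell. The endothelial starting value is 0.6 μm, but measure your own for CHO. Reports of pairing are mixed and may not transfer to your line, so check that long puncta are twice as bright, confirm some by electron microscopy, and state your paired fraction.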